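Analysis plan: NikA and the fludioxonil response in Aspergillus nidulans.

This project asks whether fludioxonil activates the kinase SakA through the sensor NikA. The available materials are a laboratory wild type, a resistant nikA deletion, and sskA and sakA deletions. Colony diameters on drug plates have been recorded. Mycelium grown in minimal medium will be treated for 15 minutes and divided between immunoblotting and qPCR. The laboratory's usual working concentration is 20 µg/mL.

Sensor dependence should be judged at the lowest doses that clearly activate wild type, within a series scaled to growth inhibition. A resistant mutant may still signal when drug is in great excess, so using 20 µg/mL alone could conceal a requirement for NikA.

We will estimate the concentration reducing wild-type radial growth by 90% (IC90) and express doses as concentration divided by IC90. Wild type and the nikA deletion will receive vehicle and multiples of 1, 10 and 100. Phosphorylation and transcripts will be compared with each strain's vehicle control and with untreated wild type.

Dependence will be reported for the range in which wild type responds and the mutant stays flat, provided osmotic shock still activates the mutant's pathway. Induction confined to the top dose will be interpreted as a bypass, and the downstream deletions will be tested there to locate it. Growth will be analyzed separately.

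In A. fumigatus, partial bypass can appear near 100 times the IC90. That figure has narrow support, and plates only approximate liquid culture, so any change of age, medium or exposure will require a new series.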